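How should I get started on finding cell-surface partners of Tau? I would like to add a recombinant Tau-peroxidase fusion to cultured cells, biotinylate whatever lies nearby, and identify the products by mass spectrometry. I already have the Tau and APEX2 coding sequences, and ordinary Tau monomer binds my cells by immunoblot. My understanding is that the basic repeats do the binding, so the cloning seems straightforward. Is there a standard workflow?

Put APEX2 on Tau's C-terminus, and verify on cells that it binds, with the N-terminal version alongside for comparison. The N-terminus looks expendable because it is disordered and far from the repeats. Yet an enzyme there can reduce binding to background, most likely by blocking an additional membrane interaction. You could finish the proteomics and wrongly decide that there is no receptor.

For the comparison, purify both fusions plus APEX2 alone. Give an easily grown line matching molar amounts over a range centered on 200 nM, for half an hour at 4 °C in medium lacking serum. Wash cold, and blot what remains next to what you added. Keep the fusion whose excess over APEX2 alone increases with concentration. Should neither qualify, check your ordinary Tau under identical conditions.

Next, label with biotin-phenol and peroxide, using APEX2 alone as the enrichment reference. Confirm hits through co-immunoprecipitation without the enzyme, ectodomain binding, and uptake after knockdown.

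The placement advice has a small evidence base, and other ligands may prefer the opposite end.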